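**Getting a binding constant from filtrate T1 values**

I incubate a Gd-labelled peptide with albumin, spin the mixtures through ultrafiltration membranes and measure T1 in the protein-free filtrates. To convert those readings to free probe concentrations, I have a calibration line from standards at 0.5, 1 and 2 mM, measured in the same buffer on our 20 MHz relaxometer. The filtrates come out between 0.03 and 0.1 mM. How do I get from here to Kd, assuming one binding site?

**Best answer**

The relaxivity of a peptide–Gd conjugate can depend on its own concentration. Molecules that cluster tumble more slowly and relax water more efficiently, so millimolar standards may have up to about twice the r1 of your filtrates while still falling near a line. You would then underestimate free probe by as much as half, overestimate bound probe and obtain a Kd that is too small. Such clustering has been inferred for only a few peptides, so check yours before fitting the binding data.

1. From a stock of assayed Gd content, make standards spanning two decades, such as 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM, if they dissolve. Match the filtrates' buffer and temperature.
2. Run several blanks and several preparations of the lowest standards. Their signal is small beside the background, and an incorrect blank produces a spurious trend proportional to 1/c.
3. Give every standard its own relaxivity, r1 = (1/T1 − 1/T1 of buffer)/c, with T1 in seconds and c in mM Gd.
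4. Graph r1 with error bars against log c. If it is level, a single calibration slope is fine.
5. If it increases, divide each filtrate's blank-corrected rate by the dilute plateau value, provided the plateau covers your filtrates. Otherwise, interpolate concentration from the rates of standards that bracket each filtrate.
6. Subtract free from total probe to get bound probe, allowing for membrane losses with an albumin-free control. Then fit bound = P × free/(Kd + free), where P is total albumin.

Measuring Gd in a few filtrates by ICP-MS gives you an independent check, because that assay is unaffected by tumbling. If r1 does vary, report its curve alongside your Kd.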